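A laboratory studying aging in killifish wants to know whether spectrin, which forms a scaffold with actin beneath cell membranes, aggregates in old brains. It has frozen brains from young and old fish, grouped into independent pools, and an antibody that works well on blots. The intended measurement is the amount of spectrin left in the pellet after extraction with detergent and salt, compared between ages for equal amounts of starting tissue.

Spectrin can reach a pellet by aggregating or by holding on to the cytoskeleton. Actin withstands NP-40, 1.5 M NaCl and 0.2% sarkosyl, so after such washes:

pellet signal = retained functional spectrin + retained aggregates.

If the first term is much larger, losing half of it roughly halves the signal, even while the second grows. To measure aggregation, you must remove the first term and preserve some of the second.

Work at 0–4 °C in 50 mM HEPES, pH 7.5, carrying the pellet forward.

1. Lyse a 10% homogenate in 0.5% Triton X-100. Centrifuge for 20 minutes at 20,000 × g, resuspend and repeat.
2. Give two washes in 1.6 M sucrose with 0.5% Triton. These and all subsequent spins take 45 minutes at 130,000 × g.
3. Digest for 16 hours with 40 units/mL DNase I in 1 M NaCl, 20 mM magnesium chloride and 30 mM calcium chloride. Centrifuge, then wash without DNase.
4. Give two washes in 0.5% sarkosyl.
5. Take up the residue in 8 M urea with 1% SDS.

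Two terms require two controls, and the result depends on passing both. In pilot material, actin must be undetectable and a known aggregate must remain. Increase stringency if the first check fails, and reduce it if the second does. Aggregate recovery alone is insufficient, because gentle washes achieve that too.

Next, blot homogenate, gently washed pellet and stringent pellet from every pool. Compare ages using the stringent pellet. If its bands are too faint to measure, score their presence blind and compare proportions. Test whether positive pools have weaker gentle pellets, overall and within each age. With unchanged totals, that would suggest conversion of functional spectrin into aggregates, though it would not prove it.

Experimental support is narrow, and the role of actin binding is inferred, so let the parallel blots show whether this applies in fish. Harsh washes also discard some true aggregates, so an empty lane cannot exclude them.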